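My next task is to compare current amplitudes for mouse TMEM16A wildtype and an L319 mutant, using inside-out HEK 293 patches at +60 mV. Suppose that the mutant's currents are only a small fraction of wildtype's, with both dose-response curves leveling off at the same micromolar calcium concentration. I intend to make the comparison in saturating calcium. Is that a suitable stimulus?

Yes, it is. High calcium misleads when a mutation cripples calcium activation, as in D734R, which is silent at 10 mM and can be revealed with millimolar cadmium. Your mutant would reach its plateau at the same concentration as wildtype, so inadequate calcium cannot explain the small currents, whatever their cause. Cadmium would add nothing here. Choose one calcium concentration on the plateau of both curves, apply it to the cytoplasmic face at +60 mV, subtract each patch's calcium-free baseline, and compare the amplitudes across patches as you intended.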